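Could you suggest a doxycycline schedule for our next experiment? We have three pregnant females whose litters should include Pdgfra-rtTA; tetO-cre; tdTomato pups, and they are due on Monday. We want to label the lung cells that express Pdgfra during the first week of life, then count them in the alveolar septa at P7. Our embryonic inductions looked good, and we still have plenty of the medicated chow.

A count made after simply switching the food would probably underestimate this lineage. Newborns do not eat chow, and milk is thought to carry too little doxycycline. Keep the females on ordinary food until delivery. At P0, weigh each pup and inject 100 mg/kg doxycycline intraperitoneally, which is 10 µL per gram of a 10 mg/mL solution in sterile saline. Then feed the mothers 625 mg/kg doxycycline chow through P7. The reported gain is large but unquantified, so check what fraction of PDGFRα-positive cells carry tdTomato in your first litter.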